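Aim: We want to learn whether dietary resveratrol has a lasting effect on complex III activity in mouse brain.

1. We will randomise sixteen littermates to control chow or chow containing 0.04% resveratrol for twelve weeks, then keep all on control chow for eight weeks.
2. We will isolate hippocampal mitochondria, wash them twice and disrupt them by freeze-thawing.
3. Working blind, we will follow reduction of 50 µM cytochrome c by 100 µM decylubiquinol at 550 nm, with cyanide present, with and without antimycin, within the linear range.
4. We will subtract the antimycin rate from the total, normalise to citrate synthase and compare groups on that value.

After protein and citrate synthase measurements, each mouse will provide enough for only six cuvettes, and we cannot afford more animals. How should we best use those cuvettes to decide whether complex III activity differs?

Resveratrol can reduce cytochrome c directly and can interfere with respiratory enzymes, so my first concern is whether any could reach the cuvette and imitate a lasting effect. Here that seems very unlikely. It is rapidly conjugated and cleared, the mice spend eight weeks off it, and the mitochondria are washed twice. If it were present, I could not count on subtraction to remove its effect, because a side reaction competing for the substrates need not run equally fast with the enzyme working and blocked. That would matter if we added resveratrol to the cuvette. After this washout, there should be none left to react, so I would spend no material testing for it.

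The remaining background comes mainly from decylubiquinol reducing cytochrome c by itself, which the antimycin cuvettes estimate in the usual way. Cyanide prevents reoxidation of the product, and citrate synthase allows for differences in mitochondrial content. Each mouse's value is a difference between two rates, and error in either passes into it, so both deserve replication.

I would go ahead as written, using three cuvettes with antimycin and three without for each mouse. Subtract the mean rates, normalise to citrate synthase and compare the groups using one value per animal. Report the difference with its confidence interval, since eight mice per group could miss a modest effect.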